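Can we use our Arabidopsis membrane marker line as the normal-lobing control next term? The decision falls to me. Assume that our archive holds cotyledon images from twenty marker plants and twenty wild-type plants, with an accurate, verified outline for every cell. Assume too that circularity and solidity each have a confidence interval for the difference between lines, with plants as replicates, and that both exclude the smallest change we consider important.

The usual move is to accept a line that measures like wild type, and its weakness appears when the likeness is just overlap in a PCA of PaCeQuant output. A genotype that is more lobed by hand can pass that inspection. Undetected large cells might account for this, as might differences in cell choice and tracing together with a shift too slight for PCA to display.

Our archive, however, has a correct outline for every cell. Nothing has been lost or split, and no diagonal has narrowed the sample. The comparison also treats circularity (4π × area / perimeter²) and solidity (area / convex hull area) individually, so PCA plays no part. Fresh tracing would only give me the same boundaries again.

I can therefore read the intervals in the normal way. They use plants as replicates, and they rule out a change of the size we care about. I'll record both beside our threshold and approve the marker line as next term's control for cotyledon lobing.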